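When you make phagemid single-stranded DNA (ssDNA) in E. coli DH12S with M13KO7 helper phage, overnight growth does not make up for infecting a thin culture. Yield rises with the density at infection and levels off near an OD600 of 0.6. Infecting at 0.05–0.1, as some protocols advise, gives several-fold less. Diluting an infected culture can cost even more: cultures that would otherwise yield well give no detectable ssDNA when diluted and regrown overnight, whether the dilution comes two hours after infection or the next day. Results differ between labs, so check this in your own hands.

Watch for any helper phage preparation that relies on growth after infection to supply the yield. The warning signs are a step that adds helper to a barely cloudy culture, or one that expands a small infected starter into a large flask.

One possible explanation is that the helper replicates too poorly to sustain production through many cell divisions, so the cells infected at the start set the yield. Alternatively, sparse cultures may cope worse with infection and kanamycin selection.

The remedy is the same either way. Grow the culture at its final volume to an OD600 of about 0.6, add helper, and continue through your usual selection and overnight growth without diluting. How much dilution is tolerable is unknown. The benefit of denser infection carries over to 200 mL cultures, where one flask can give over 300 µg of ssDNA.

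Use enough helper to infect nearly every cell. A multiplicity of infection (MOI) of about 3–5 is a reasonable choice, and for 200 mL at an OD600 of 0.6, an MOI of 3 takes about 3 × 10¹¹ plaque-forming units. Extra helper does not raise the yield, and even an MOI of 10 does not rescue a diluted culture.

These effects are known for the host and helper named above, with one phagemid backbone. Other combinations may behave differently, but do not assume that they are safe.

Whichever system you use, infect duplicate 20 mL cultures at OD600 0.1 and 0.6, both at an MOI of 3, and dilute part of each denser culture after two hours. The next morning, precipitate the particles from equal volumes of supernatant, digest them with proteinase K, and compare the ssDNA on an agarose gel. If the yields are similar, keep your usual protocol; otherwise, scale up the best condition.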